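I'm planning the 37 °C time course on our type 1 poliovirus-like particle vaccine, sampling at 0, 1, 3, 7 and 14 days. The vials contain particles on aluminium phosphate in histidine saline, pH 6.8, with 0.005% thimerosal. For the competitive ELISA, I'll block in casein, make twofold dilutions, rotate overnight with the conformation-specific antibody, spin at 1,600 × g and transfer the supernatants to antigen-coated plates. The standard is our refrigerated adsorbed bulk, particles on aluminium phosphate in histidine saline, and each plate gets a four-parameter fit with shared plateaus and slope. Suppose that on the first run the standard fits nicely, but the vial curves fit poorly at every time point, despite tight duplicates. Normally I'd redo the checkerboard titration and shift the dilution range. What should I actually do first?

Tight duplicates argue against random pipetting error, and a good standard curve says that the antibody, coating and blocking basically work. Heat damage can't be the whole explanation, because day 0 misbehaves too. Could the range simply be wrong? Possibly, but a sample that merely contains less of the same antigen should slide along the dilution axis and still follow the shared curve, even if you see only part of it. A poor fit suggests a different slope or plateau, which another checkerboard is unlikely to cure.

Aluminium phosphate could trap antibody or survive the spin, but the standard contains it too, in the same histidine saline. The stated ingredient that separates every vial from the standard is thimerosal.

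That is a credible suspect, because this mercurial reacts with cysteines and is known to damage the native antigenicity of poliovirus, with type 1 particularly vulnerable. Altered particles could bind your conformation-specific antibody more weakly, changing the curve's shape even before any incubation at 37 °C. Being soluble, thimerosal will also travel with the supernatant, so it could affect the antibody or the coated antigen, most strongly in the least diluted wells. Neither effect is established here, and filling or storage could also have changed the particles. But the distinction matters, since one means a damaged vaccine and the other an assay artefact, and shifting the dilutions could conceal either.

So I would first test thimerosal directly, ideally before committing the time course. Split the adsorbed bulk, add 0.005% thimerosal to one half, and hold both as the day 0 vials were held. Run them beside a day 0 vial and an antigen-free formulation containing thimerosal, fitting the curves independently. If the spiked bulk comes to resemble the vial while the antigen-free series stays flat, that points to particle damage and a need to change the preservative. If the antigen-free series also moves, there is assay interference. I'm fairly confident this is the right first experiment, though less sure of the mechanism.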